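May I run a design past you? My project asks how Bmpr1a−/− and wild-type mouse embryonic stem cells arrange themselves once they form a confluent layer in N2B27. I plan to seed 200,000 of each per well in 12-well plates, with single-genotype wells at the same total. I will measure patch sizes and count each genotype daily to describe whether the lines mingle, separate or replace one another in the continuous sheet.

Your design suits the question. Dense plating can mislead when the aim is to discover whether these mutants can be eliminated at all, because crowding weakens their removal. Labs disagree on that trend, so anyone with that aim should check several densities with matched monocultures. You are asking what happens in a confluent sheet, and any weaker elimination there is part of the answer. Go ahead with 400,000 cells per well, compare patch sizes and mutant expansion as planned, and state your conclusions as applying at confluence.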